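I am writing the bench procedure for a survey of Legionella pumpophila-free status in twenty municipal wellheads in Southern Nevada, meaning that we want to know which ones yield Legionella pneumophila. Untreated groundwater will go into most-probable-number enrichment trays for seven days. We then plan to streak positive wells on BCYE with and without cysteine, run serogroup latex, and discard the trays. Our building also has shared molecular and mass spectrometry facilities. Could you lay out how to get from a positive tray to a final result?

The usual procedure rejects anything that grows without cysteine and fails latex, and in your water that throws away real positives. Some Legiolert wells containing L. pneumophila from Southern Nevada groundwater give slow, sparse, typical-looking growth on cysteine-free BCYE and react with neither Oxoid serogroup reagent. Most trays will confirm normally, but expect about two thirds of samples that grow without cysteine to prove positive too.

1. Keep the trays. Mark any sample that grows without cysteine or fails latex as presumptive L. pneumophila. This is the most important change.

2. Work from the well fluid. Isolation adds at least two days, and a colony from the cysteine-free plate could be a lookalike that shared the well. Withdraw 1 mL from a large positive well and centrifuge for 2 minutes at 13,000 × g.

3. Choose mip qPCR or MALDI-MS, whichever is easier to book. Both bypass the two unreliable traits, and either largely recovers the missed positives.

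4. For qPCR, take up the pellet in 200 µL molecular-grade water and give it 10 minutes at 95°C. Run 1 µL in a 10 µL species-specific mip reaction containing 5 µL SsoAdvanced Probes Supermix, 0.4 µL of each primer, 0.25 µL of 20 µM probe and water.

5. For MALDI-MS, wash the pellet with 1 mL LC/MS-grade water and take it up in 300 µL. Add 900 µL ethanol, centrifuge, draw off all supernatant and air-dry for 5 minutes or longer. Resuspend in 25 µL 70% formic acid, add 25 µL acetonitrile and centrifuge. Dry duplicate 1 µL spots of supernatant and cover each with 1 µL HCCA matrix. Accept the identification when at least one L. pneumophila score exceeds 2.00.

6. If the fluid does not confirm, repeat with other positive wells before declaring a false positive. Report the wellhead as positive as soon as any of them confirms.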